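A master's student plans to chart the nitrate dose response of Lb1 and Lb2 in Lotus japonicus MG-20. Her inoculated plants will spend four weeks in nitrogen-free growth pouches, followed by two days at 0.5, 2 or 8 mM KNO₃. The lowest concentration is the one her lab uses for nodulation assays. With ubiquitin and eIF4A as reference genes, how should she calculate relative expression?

Can the lowest dose serve as her calibrator?

No. Although it permits nodulation, two days at 0.5 mM can already cut these transcripts by about one-third to two-thirds.

What would dividing by it do?

The higher doses would look less repressive, by a different factor for each gene, and the response to 0.5 mM would be invisible.

How should she proceed?

She should keep extra pouches nitrate-free and harvest all groups together. After normalizing each gene to the geometric mean of the references, she should express all three doses relative to the nitrate-free plants.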